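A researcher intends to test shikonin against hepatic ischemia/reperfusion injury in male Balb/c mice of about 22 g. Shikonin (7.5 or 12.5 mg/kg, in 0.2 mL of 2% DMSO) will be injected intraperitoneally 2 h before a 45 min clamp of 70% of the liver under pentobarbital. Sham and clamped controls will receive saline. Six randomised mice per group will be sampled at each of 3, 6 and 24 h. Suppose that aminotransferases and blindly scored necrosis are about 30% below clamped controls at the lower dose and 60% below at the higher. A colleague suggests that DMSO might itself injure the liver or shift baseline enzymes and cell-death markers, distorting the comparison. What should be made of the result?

The result should be read as dose-dependent protection by shikonin against hepatic ischemia/reperfusion injury. Liver damage from DMSO is not a credible explanation for it.

The amount of solvent is small. A 0.2 mL injection of 2% DMSO contains 4 µL, or about 4.4 mg, which is roughly 0.2 g/kg in a 22 g mouse. Acute toxicity generally requires several grams per kilogram. By comparison, 45 min of ischemia typically raises aminotransferases tens of times above baseline and causes obvious necrosis, so a slight shift in baseline enzymes or cell-death markers would be lost against the injury being measured.

The proposed bias also runs in the wrong direction. Only the shikonin groups receive DMSO, so any damage it caused would make those mice look worse and lead to an underestimate of protection. It could not produce less necrosis than in the saline controls.

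DMSO can scavenge radicals and dampen inflammation, so one might ask whether it supplies some of the benefit instead. A large effect is unlikely at this dose. More decisively, both shikonin groups receive the same volume and concentration of solvent, so it cannot account for the improvement from 30% to 60% as the shikonin dose rises. Giving the controls 2% DMSO would be the tidier design and would fix the exact size of the benefit, but the main conclusion does not depend on it.

Randomisation, blinded scoring and agreement between serum enzymes and histology all support that conclusion. Assuming the differences are clear relative to the variation among six mice per group, the researcher can report that shikonin pretreatment reduces liver injury in this model, with greater protection at 12.5 than at 7.5 mg/kg.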